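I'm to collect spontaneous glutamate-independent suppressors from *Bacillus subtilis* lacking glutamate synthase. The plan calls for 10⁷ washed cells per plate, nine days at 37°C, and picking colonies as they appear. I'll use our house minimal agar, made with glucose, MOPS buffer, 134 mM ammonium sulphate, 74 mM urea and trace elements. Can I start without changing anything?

I'm using an off-the-shelf condition to detect something that will work badly at first. If the input was sized for a better performer, I could see nothing, much as cerebellar neurons can stay unlabelled at a vector dilution chosen for the hippocampus. This selection has that weakness on agar with 25 mM ammonium sulphate, which probably gives the inefficient aspartase bypass too little substrate.

But that failure requires a modest nitrogen supply. Our agar provides 268 mM ammonium plus urea, precisely the combination on which this strain readily gives suppressors. There is no shortfall to correct. I'll use the house plates unchanged, start looking around day three, and keep picking through day nine.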